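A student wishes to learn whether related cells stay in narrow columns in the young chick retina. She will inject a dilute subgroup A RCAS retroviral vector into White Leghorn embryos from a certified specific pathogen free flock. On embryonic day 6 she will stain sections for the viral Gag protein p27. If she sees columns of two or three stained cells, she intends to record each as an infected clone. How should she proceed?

She should screen about eight uninjected day 6 flockmates first, staining every fifth 10 μm retinal cryosection with rabbit anti-p27 at 1:1000, beside infected and secondary-only controls.

Question 1. Why is a neat column insufficient evidence of infection?

In some certified White Leghorn flocks, uninjected embryonic retina contains Gag-positive columns of two or three cells that resemble clones. Positive and negative embryos can share a flock, so a couple of blank controls would prove little.

Question 2. Would eight blank embryos validate every clone?

They would not. If one embryo in ten had background, the chance of missing it would be 0.9 to the eighth power, or about 40%. With working controls, she could trust broad recurring patterns, but her tiny clones would still need a second marker.

Question 3. What should she do if any uninjected embryo stains?

She should switch to a flock that passes, or replace Gag with chicken anti-RSV A antiserum at 1:5000. After showing that it labels known infected tissue and leaves the uninjected Gag-positive patches blank, she should count only the columns it marks.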